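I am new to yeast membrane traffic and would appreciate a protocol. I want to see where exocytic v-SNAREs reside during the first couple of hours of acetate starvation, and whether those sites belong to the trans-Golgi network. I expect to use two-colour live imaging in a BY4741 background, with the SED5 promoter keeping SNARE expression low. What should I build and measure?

Build the experiment around GFP-Snc2. Many protocols use GFP-Snc1, which is useful for recycling assays in growing cells, but at low expression it soon looks diffuse in virtually every acetate-starved cell. On that evidence you would think there were almost no v-SNARE compartments to identify. Under matching conditions, GFP-Snc2 remains concentrated in a few bright, enlarged puncta. The reason is unknown, and the diffuse fusion does not mean that native Snc1 is missing or idle.

1. Modify the chromosomal SNC2 gene so that the SED5 promoter drives Snc2 with a single GFP at its N-terminus.
2. Label the trans-Golgi network with an integral membrane protein, either Drs2 tagged at the C-terminus or Tlg2 tagged at the N-terminus. Both are workable, without having been shown to be superior to peripheral markers. To use a peripheral one such as Sec7, first validate it under starvation.
3. Verify that your two labels coincide in starved cells. Because mCherry-Snc2 is dim, your first choice should be GFP-Snc2 with Drs2-3xmCherry. Keep GFP-Tlg2 with mCherry-Snc2 in reserve.
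4. Take baseline pictures during growth. You should see Snc2 mostly on internal structures and at the necks of large buds, and roughly five trans-Golgi spots in each cell.
5. Change the medium to 2% potassium acetate. Acquire one set of images within 45 minutes and another during the final 30 minutes. A typical cell should have about two enlarged Drs2 foci, with the number falling over time, and around a tenth of cells will have none.
6. Work out what fraction of cells have foci in each colour, and only then quantify overlap. With a Tlg2 label, expect weak correlation with Snc2 or Drs2 during growth and strong correlation after the shift.

Your conclusions will apply to Snc2 specifically, so word them that way. Your strain, promoter and time span are those in which this approach works, so go ahead and make the GFP-Snc2 Drs2-3xmCherry strain.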